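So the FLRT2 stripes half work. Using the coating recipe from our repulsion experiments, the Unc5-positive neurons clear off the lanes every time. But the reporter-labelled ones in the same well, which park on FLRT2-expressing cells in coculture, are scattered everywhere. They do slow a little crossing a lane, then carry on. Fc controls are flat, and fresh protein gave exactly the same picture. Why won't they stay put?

My best bet is that your repulsion recipe puts down too little FLRT2 to hold them. Stopping a cell can take more protein than turning one away, so the Unc5 response shows the protein is active, but not that there is enough for both populations. The slowing suggests the reporter cells detect it too weakly to stop. The dose FLRT2 needs is uncertain, so titrate.

- Try the dose first. Run your usual concentration beside two and at least five times as much, preclustered or captured on anti-Fc if you don't already do that. The antibody need not rise in proportion, but match Fc controls to each dose in molarity and antibody.
- Generous laminin can keep cells moving everywhere. Compare your usual concentration with a third and a tenth.
- If the reporter cells also express some Unc5, repulsion could offset adhesion. Stain for it, and if present, try an FLRT2 mutant that cannot bind Unc5.
- Parking may require mobile FLRT2 in a membrane or another partner on the coculture cells.

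Run a small grid of laminin against FLRT2, keeping the Unc5 neurons as your internal control. Score each population separately, and choose a condition that shows both responses while Fc stays flat. Measure dwell time and speed on and off lanes, because endpoint positions can miss weak adhesion and can't distinguish stopping from attraction. Alongside, compare attachment to uniform FLRT2 and Fc after 30 to 60 minutes and a gentle wash. Better attachment to FLRT2 means the stripes are worth tuning. If nothing holds them, use membrane stripes from FLRT2-expressing versus control cells, or quantify stopping in coculture.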